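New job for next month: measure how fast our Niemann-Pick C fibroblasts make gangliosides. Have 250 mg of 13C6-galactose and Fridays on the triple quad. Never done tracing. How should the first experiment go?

Start with a time course beside a matched control line.

- Seed triplicate 6-wells to stay subconfluent, and label with 2.5 mM tracer in complete DMEM containing 25 mM glucose. You'll use about 47 mg of tracer per 100 mL.
- Keep glucose high, since lowering it can weaken labeling, probably by slowing lipid synthesis. The optimum is uncertain, so compare 5 and 25 mM for 24 hours before going lower.
- Harvest at 0, 8, 24, 48 and 72 hours, freezing washed pellets for one Friday.
- Extract in a single phase with deuterated GM3 standard, since Folch partitioning sends gangliosides into the upper layer.
- Monitor GM3 at +0, +6 and +12 in negative mode (product m/z 290.1). Expect most label at +12, because both hexoses can label. Rehearse on unlabeled cells first.

Compare early slopes of labeled GM3 per mg protein, since stored gangliosides in NPC cells depress percent labeling. If signal is weak, move to 6 cm dishes.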